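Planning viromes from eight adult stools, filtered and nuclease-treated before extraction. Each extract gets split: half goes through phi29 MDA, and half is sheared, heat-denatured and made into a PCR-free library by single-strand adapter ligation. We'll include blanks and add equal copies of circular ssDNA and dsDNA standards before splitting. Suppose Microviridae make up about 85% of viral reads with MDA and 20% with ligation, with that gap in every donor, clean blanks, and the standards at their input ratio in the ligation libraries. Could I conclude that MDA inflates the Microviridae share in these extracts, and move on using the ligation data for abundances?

Both libraries come from the same extract, so donor differences, filtration, nuclease treatment and extraction cannot create the gap between them. It has to arise after the split. Phi29 has a ready way of producing it, since small circular templates are copied very efficiently by rolling-circle amplification. Going from 20% to 85% means a roughly 23-fold shift in the odds of a viral read being Microviridae, and seeing that in all eight donors makes random amplification jackpots a poor explanation.

The disagreement alone wouldn't tell you which method was wrong. The serious alternative is that ligation loses Microviridae, because small circles must be broken to provide ligatable ends, or because single-stranded DNA fares worse during shearing and cleanup. But your circular ssDNA standard goes through those same steps. A loss large enough to explain the gap would pull it far from its input ratio with the dsDNA standard, and in your scenario it hasn't moved. That result also argues against incomplete denaturation hiding the double-stranded viruses. Two standards can't represent every sequence, but with no PCR and many different fragment ends per genome, residual ligation preferences are very unlikely to approach an effect this size.

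Reagent contamination could also favor small circular genomes in MDA, but enough contaminant to dominate eight samples should show up in the blanks, and yours would be clean.

What remains is the scope of the claim. The standards enter after extraction, so they say nothing about how evenly virions were recovered from stool, and your wording, "in these extracts," already respects that. Likewise, the 20% is a share of viral reads, which reflects DNA mass rather than genome copies, and that is the same quantity you are comparing between methods.

So yes, on those results you could conclude that MDA inflates the Microviridae share in these extracts. Your design already tests the main competing explanation, and I would move on with the ligation data for abundances.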